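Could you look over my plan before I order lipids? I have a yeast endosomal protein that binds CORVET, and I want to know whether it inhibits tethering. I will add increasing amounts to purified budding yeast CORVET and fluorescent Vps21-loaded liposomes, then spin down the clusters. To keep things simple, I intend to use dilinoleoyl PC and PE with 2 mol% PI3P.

Change the liposomes, or you may have almost no tethering to inhibit. Yeast CORVET needs about 10 mol% PI3P, and even that will not rescue plain PC/PE. Order a complete vacuole mimic, with the extra PI3P replacing PC. In mol%, use dilinoleoyl PC 37.6, dilinoleoyl PE 18, soy PI 18, long-chain PI3P 10, dilinoleoyl PS 4.4, dilinoleoyl PA 2, ergosterol 8, diacylglycerol 1 and fluorescent PE 1. Evidence for this level is limited, so confirm tethering well above buffer-only and Rab-free controls before adding your candidate.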